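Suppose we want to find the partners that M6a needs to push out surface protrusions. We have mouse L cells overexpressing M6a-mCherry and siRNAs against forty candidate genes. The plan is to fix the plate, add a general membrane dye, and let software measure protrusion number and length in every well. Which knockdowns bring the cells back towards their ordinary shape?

Your hit list depends on what the software can see. DiI-C18 leaves parts of fixed M6a tubules unlabelled, so a well could look suppressed while its tubules remain. Give the software the mCherry channel, and define baseline with an mCherry membrane control that makes no tubules. For a shared dye, choose NBD-C6-sphingomyelin, which shows the ends better. Any antibody goes on after fixation.

Before screening, compare tag counts and lengths in the same M6a and control cells before and after fixing, since fixative can shorten or erase protrusions. A real fall in either group means you screen everything live. If both hold steady, fix the plate.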